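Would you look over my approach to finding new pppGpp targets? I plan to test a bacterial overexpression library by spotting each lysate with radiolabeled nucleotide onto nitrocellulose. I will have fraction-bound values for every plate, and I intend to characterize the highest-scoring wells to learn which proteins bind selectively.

Screen the entire library both without competitor and with 100 µM unlabeled GTP. A genuine target can just miss the plain cutoff yet score among the best with GTP, while many other hits fade. Characterizing only plain hits would overlook it. This gain is documented for one target, and whether lower background or run variation produces it is unsettled. For each plate and condition, divide each well's difference from the mean by the standard deviation. Take wells above 2.5 in either screen forward to binding curves with purified protein.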